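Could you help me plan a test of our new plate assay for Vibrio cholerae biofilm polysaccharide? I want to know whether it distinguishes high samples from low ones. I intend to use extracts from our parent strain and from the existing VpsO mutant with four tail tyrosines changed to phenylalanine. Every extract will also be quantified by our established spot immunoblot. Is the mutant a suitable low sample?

Split each extract and run the same material through both assays, because the immunoblot value is what qualifies a sample as low. With that in place, the mutant is suitable.

This strain causes trouble when people treat it as unphosphorylated VpsO and infer that phosphorylation promotes production. In at least one background its output falls while that of a catalytically dead kinase rises, so that inference comes out backwards. You are comparing two measurements of one extract, and the reason it contains little polysaccharide has no bearing on their agreement. You need no additional kinase or phosphatase strains.

Prepare at least three independent cultures of each strain and normalise the extracts to cell amount. Run serial dilutions with blanks, covering a wide range, since the mutant may be around 25-fold below the parent. Mix high and low extracts to obtain intermediate points. Then plot plate readings against immunoblot values, and assess linearity, repeatability and separation from the blank.

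Go ahead with the four-site mutant as your low sample.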